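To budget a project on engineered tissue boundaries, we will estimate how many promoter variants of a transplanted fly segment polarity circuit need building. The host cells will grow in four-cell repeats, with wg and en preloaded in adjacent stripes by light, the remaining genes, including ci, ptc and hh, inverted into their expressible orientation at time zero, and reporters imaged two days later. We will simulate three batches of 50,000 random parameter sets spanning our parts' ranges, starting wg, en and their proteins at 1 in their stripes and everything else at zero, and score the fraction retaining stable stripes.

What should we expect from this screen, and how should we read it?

The empty starting state is what caught my attention. Even a circuit that can hold stripes has to survive the interval before Ci, Ptc and Hh accumulate. During that time wg may fade for lack of support, or Wg may switch on en in the wrong neighbour because no Ci repressor is there to stop it. Some parameter sets with a perfectly good striped state will probably never reach it.

That would make the screen unfairly pessimistic if your cells began with those products in place. But they do not, since the remaining genes become expressible only at time zero. The cells face the same race as the model, and preloading ci or ptc in the simulation would risk underbudgeting. Slow or incomplete inversion could make the real race harder, though nothing stated tells me by how much.

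Sampling noise worries me little. I would expect successes to be rare, plausibly below one percent, although that depends heavily on your parts' ranges. Even at one in a thousand, each batch would give about fifty hits, and the pooled rate would have a relative standard error near eight percent. The two-day readout could flatter a slowly collapsing pattern, but for a project that needs lasting boundaries, stability is the sensible thing to score.

Run the screen as specified, and read the fraction as the chance that a random circuit within your ranges both reaches and holds stripes from your actual starting condition. Its reciprocal is the average number of builds per success, and about three times that gives a 95 percent chance of at least one, insofar as your variants sample those ranges independently. Agreement among batches will show numerical precision only, and a low rate should be taken seriously as a cost of this design.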